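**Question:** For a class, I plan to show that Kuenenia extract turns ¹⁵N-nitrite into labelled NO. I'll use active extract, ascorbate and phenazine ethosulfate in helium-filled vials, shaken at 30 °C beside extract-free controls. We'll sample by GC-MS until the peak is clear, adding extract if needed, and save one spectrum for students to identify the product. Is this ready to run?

**Best answer:** The obvious objection is that ascorbate can make NO without an enzyme, but your extract-free controls would expose that.

Less obviously, a step that ought to assist a reaction can hinder it. Despite the gas-transfer argument, shaking lowers activity in Kuenenia assays, for unknown reasons. Anyone measuring rates or hunting weak fractions should therefore let the vials stand.

That loss misleads only when the conclusion depends on how much product forms in a set time. You will collect until you have enough and ask only what it is. Slower production cannot change the mass of labelled NO. Run it as planned, shaker included, and save the spectrum once the peak stands well above the control.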